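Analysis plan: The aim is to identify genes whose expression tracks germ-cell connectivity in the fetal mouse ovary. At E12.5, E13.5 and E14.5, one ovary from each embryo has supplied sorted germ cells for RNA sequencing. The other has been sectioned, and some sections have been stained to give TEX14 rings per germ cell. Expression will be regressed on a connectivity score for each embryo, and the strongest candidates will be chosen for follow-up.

The score will come from spare sections co-stained for RacGAP, TEX14 and a germ-cell marker. TEX14 coverage of bridges rises from roughly half to roughly 90% over this interval, so the existing counts could select genes that simply track maturation. With TEX14 hidden, we will count RacGAP bridges joining germ cells (B) and germ cells (N) in the same volume, using 2B/N as the predictor. The fraction of bridges with partial or complete TEX14 will be measured per ovary and analyzed separately. If connectivity barely varies, we will report that it cannot rank genes.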